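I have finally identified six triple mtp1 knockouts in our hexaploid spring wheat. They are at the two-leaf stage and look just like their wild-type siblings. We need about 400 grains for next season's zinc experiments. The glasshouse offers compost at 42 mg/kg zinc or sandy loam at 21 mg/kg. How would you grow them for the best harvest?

Most people would choose the loam and add no zinc, but expect tall plants with empty ears. These knockouts let zinc build up in their flowers. Compost can sterilise both sexes, and halving the zinc does not restore selfing.

Rinse the seedlings' roots entirely clean, since clinging compost carries zinc over. Move them into 1:1 sand and perlite by volume, and apply full nutrients with ZnSO₄ cut to 0.005 µM three times weekly until ripe. This remedy has had little testing, so grow wild-type siblings alongside to check seed set.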